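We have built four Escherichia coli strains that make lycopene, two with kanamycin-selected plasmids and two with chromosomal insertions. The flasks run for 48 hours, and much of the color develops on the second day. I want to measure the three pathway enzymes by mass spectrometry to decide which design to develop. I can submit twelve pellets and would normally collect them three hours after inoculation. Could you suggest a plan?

Move the harvest to the start of stationary phase. Your pigment forms late, and designs that tie at three hours may have separated by then. Kanamycin selects for resistance without guaranteeing continued pathway expression.

First record a growth curve for each strain. Then, with pH and antibiotic exposure matched where possible, pellet three cultures per strain as its density levels off. Rank them by summed pathway enzyme per microgram of soluble protein. This advice is extrapolated from limited evidence in clostridia, so measure final lycopene too, and trust it if the rankings conflict.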